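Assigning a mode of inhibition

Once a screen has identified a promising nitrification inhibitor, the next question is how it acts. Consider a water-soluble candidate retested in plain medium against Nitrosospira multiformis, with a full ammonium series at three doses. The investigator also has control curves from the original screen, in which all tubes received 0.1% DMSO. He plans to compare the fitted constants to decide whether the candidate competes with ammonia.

The diagnosis depends on an uninhibited baseline. Without impairing growth, 0.1% DMSO can pull apparent Km and Vmax down together by some 10% to a third, apparently further in N. multiformis than in Nitrosomonas europaea. Against that lowered baseline, a compound that leaves Km unchanged could seem to raise it, while a real loss of Vmax is masked. It might then be wrongly called competitive.

Repeat the dose series alongside solvent-free controls, using about four independent washed cultures at fixed pH and temperature. Extend every curve to saturation, fit each to v = Vmax × S/(Km + S), and judge changes against the same culture's control. For candidates that need solvent, keep it minimal and equal across doses, and include both solvent-only and solvent-free controls.

Reports of the DMSO effect are mixed, so add a paired 0.1% arm before reusing any screening data. For each parameter, exponentiate mean ± t × SD/√n of the log DMSO-to-solvent-free ratios. Both 95% intervals must lie within your acceptable error.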